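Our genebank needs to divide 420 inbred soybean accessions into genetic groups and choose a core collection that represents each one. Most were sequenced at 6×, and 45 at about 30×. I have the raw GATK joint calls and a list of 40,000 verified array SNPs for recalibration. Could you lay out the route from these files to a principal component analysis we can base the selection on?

Your groups depend on which SNPs pass, and the crucial step is cleaning the array list before recalibration. Some verified markers will be poorly called in your reads. The model would learn from them, and a 99.9% tranche would lower its cutoff to retain almost all of them. The false SNPs admitted could blur a small group enough for your core to miss it.

1. Collect the records at array positions from your raw calls, with annotations intact.
2. Delete those with QD < 2, FS > 60, MQ < 40 or SOR > 3. Plot each annotation to confirm that the limits suit your data, and count the markers left.
3. Declare this reduced list as both training and truth in VariantRecalibrator. Keeping the full list as truth would bring back the low cutoff. For 95% confidence, the prior is −10 log10(1 − 0.95), or about 13.
4. Model the raw callset using DP, QD, FS, SOR, MQ, MQRankSum, ReadPosRankSum and InbreedingCoeff.
5. Run ApplyVQSR at 99.9% sensitivity.
6. Make a benchmark from your 45 deep samples. Require SNPs to pass hard filters and have no missing calls, a minor allele count of at least two and no more than 20% heterozygosity.
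7. Produce two comparison sets, one by hard filtering alone and one by recalibrating with the full list. Set aside SNPs common to all three sets, since they hide differences.
8. Using those same 45 accessions, compare each remainder with the benchmark. Smeared principal component clusters or faster linkage disequilibrium decay suggest false calls. Tighten the tranche if your set shows either.
9. Run the final analysis on all accessions with the accepted SNPs, pruned for linkage, and sample your core from every group.

Do make time for the comparison. The evidence for this approach is narrow and indirect, and even your benchmark depends on hard filters.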